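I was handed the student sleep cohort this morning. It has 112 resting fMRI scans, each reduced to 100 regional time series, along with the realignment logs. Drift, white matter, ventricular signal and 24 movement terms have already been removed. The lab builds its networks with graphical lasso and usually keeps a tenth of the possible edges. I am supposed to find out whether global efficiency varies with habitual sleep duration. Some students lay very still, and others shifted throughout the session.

These series arise from local neural activity mixed with brain-wide fluctuations, some caused by movement and breathing. Routine cleaning leaves part of that contamination behind, and our 10% density sits inside the band, roughly 5–25%, where graphical lasso is sensitive to motion. Only denser graphs largely escape.

My first thought was to make the global mean node 101 and let partial correlation handle it. But I should expect that to leave the motion relationships where they are, perhaps because the penalty suppresses that node's edges. Reducing them takes regression beforehand.

So I will fit x = a + b·g + e for each region, with g the global mean, and give the estimator only e. I will keep an unregressed copy, since removal can distort differences between sleepers.

In both copies, I will tune individual penalties to matched densities from 2% to 50% and correlate efficiency with mean framewise displacement. The evidence for this is narrow, so I will compare those correlations by paired bootstrap over students. My final model is efficiency ~ sleep + mean displacement + average pairwise correlation, which could absorb real effects if short sleepers fidget more.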